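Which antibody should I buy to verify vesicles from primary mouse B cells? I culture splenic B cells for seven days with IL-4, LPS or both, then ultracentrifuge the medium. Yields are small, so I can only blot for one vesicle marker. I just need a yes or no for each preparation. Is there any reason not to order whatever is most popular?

Most people order CD63 because it is familiar, or CD81 because B cells express it, and either can make good IL-4-only preparations look empty. Neither is reliably detected in those vesicles at day seven. LPS brings up strong CD81 but only weak CD63, while LPS with IL-4 makes both strong. CD9 is detectable in all three conditions, so buy an antibody against mouse CD9.

Pilot it on each condition, as the evidence behind this advice is thin and qualitative. Run about 10 µg of vesicle protein without reducing agent, next to cell lysate and identically processed cell-free medium, which reveals any CD9 from serum. Check loading with Ponceau and divide the membrane near 50 kDa. Look for CD9 at 22–27 kDa and the debris marker calnexin near 90 kDa.

Your answer is yes when CD9 clearly beats the medium control and calnexin is undetectable, assuming the lysate shows it. Before calling a no for missing CD9, test a known positive. If you change culture length or stimulus, pilot all three tetraspanins.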